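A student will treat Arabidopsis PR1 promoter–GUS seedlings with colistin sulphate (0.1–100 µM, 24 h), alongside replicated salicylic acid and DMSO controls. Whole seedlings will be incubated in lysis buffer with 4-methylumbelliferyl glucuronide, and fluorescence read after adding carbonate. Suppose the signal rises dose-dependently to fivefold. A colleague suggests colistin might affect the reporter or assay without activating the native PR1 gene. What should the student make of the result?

What I am really reading here is methylumbelliferone, whose fluorescence depends on the amount of GUS, its access to substrate and the final pH. Colistin has no appreciable fluorescence at these wavelengths and cannot cleave the glucuronide. Even 100 µM carried over would be swamped by the carbonate, so a direct chemical signal seems unlikely.

Substrate access deserves more thought, because colistin disrupts membranes and these seedlings are whole. However, every seedling sits in lysis buffer, whose detergent already permeabilises it. Colistin would have to improve access fivefold beyond that, acting on the little GUS that an uninduced PR1 promoter makes. I could imagine a modest contribution, but hardly the whole response. If there were no induction, I would expect a nearly flat curve, perhaps falling at toxic doses.

Could the transgene respond while the native gene stays silent? Insertion effects are possible, but a normal salicylic acid response would show that the reporter behaves as intended, and I see no particular reason for colistin to uncouple the two.

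I would take the result as good evidence that colistin activates the PR1 promoter, and very probably the native gene too. RT-qPCR for endogenous PR1 at an effective dose that leaves seedlings healthy would confirm it and answer the colleague directly. The transcript need not rise exactly fivefold, since GUS accumulates over time, and the result does not yet show how colistin triggers the response.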